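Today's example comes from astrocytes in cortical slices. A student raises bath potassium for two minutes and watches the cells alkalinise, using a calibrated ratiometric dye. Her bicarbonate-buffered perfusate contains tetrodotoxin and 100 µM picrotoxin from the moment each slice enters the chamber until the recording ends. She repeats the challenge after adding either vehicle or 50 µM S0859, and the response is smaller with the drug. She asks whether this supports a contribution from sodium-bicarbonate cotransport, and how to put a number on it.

Depolarising an astrocyte favours inward electrogenic sodium-bicarbonate cotransport, so the speed at which it alkalinises tells you about bicarbonate entry. An inhibitor lets you estimate the transporter's share, provided it is not also removing something else that drives your signal.

When would that worry us with S0859? At 50 µM, it can shut down postsynaptic GABA-A responses in a few minutes while glutamatergic currents carry on. The evidence is narrow and comes from culture, but suppose she were stimulating a circuit with inhibition intact. The drug could change neuronal firing, and the glial signal would follow. She would then have to measure agonist-evoked GABA-A conductance and seek agreement from a genetic manipulation.

Now look at her perfusate. Picrotoxin was there for the first challenge and still there for the second. S0859 cannot take away a receptor current that is already gone. She is also supplying the potassium herself, with action potentials blocked. So she can analyse this as an ordinary transport assay.

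First, she converts the fluorescence ratios to pH and notes the value just before each challenge, because starting pH affects both transport and buffering. Second, she fits the initial rise over the same time window in every trace. Third, she multiplies that slope by the total buffering power at that pH to obtain base flux: J = β × dpH/dt. Fourth, she averages the cells within each slice and divides the second flux by the first. Call that quotient Q. Finally, she calculates 1 − Q_drug/Q_vehicle, which gives the fraction inhibited after allowing for the effect of repeating the challenge. Her uncertainty estimate should respect which slices came from the same animal.

If the reduction holds up, she reports an S0859-sensitive component of the alkalinisation, supporting a contribution from sodium-bicarbonate cotransport. She can get on with that analysis today.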